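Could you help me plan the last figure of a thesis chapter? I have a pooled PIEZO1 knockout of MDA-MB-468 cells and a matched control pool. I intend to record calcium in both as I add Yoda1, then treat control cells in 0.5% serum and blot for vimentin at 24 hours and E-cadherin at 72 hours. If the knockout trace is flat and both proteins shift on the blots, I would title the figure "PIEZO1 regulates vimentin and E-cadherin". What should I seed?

A calcium trace records the first moments after Yoda1 arrives, whereas a blot reflects days of exposure. In pooled PIEZO1 knockout MDA-MB-468 cells in 0.5% serum, the two come apart: the calcium rise is abolished, yet the vimentin increase and E-cadherin decrease are only partly reversed. A flat trace therefore cannot support your title. Results differ between labs, and slow effects often do vanish with the channel, so find out what your cells do.

1. For each harvest, seed both pools side by side, each with vehicle and with your working Yoda1 dose.
2. Blot vimentin at 24 hours and E-cadherin at 72 hours.
3. Compare the Yoda1-versus-vehicle change between pools, protein by protein. Credit PIEZO1 only with what the knockout removes.
4. Leave any remainder unassigned, since it could reflect another target or leftover channel activity. Before calling it off-target, try the same comparison in validated null clones, where a surviving response cannot require PIEZO1.

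Use "Yoda1-induced changes" as your working title, and seed all four conditions.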